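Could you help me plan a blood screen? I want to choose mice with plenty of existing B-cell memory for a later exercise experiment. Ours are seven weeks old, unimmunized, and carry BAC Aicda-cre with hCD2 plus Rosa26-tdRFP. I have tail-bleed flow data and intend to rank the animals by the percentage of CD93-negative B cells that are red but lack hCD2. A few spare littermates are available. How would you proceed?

Hold off on ranking. Cre can mark developing B cells, whose naive descendants circulate red and CD93-negative and may dominate your count.

In each spare littermate, divide the red fraction of splenic transitional T2 cells by that of mature blood B cells. Assuming stable labeling and equal survival, this roughly gives the share due to development. Laboratories disagree on its size, and blood may differ from spleen, so check it yourself.

Then rank using red, hCD2-negative cells that are also IgM⁻IgD⁻, preferably IgG⁺ or IgA⁺, accepting that you will miss unswitched memory.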